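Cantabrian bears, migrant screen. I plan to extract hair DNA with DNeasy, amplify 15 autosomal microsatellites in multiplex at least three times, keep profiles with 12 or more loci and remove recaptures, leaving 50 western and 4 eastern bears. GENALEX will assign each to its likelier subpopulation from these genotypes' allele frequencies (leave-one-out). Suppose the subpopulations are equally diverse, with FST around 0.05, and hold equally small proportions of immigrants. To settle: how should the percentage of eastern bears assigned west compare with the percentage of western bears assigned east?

The percentage of eastern bears assigned west should be much higher, roughly half or more against a few percent the other way, despite equal immigration.

The cause is the eastern reference sample. With leave-one-out, each eastern bear is compared with just three neighbours, or at most six gene copies per locus, against about 100 copies in the west. An allele at 20% frequency will be absent from six copies about a quarter of the time. A true eastern resident will therefore carry several alleles that look missing at home, each sharply lowering its eastern likelihood. At FST around 0.05 most alleles are shared, so the well-sampled west will often fit better. Western bears also fit the patchy eastern reference poorly, which keeps them assigned west.

Replicate PCRs cannot repair this sampling error, and the asymmetry would not demonstrate eastward migration. Sample more eastern bears, ideally 25 to 30. Meanwhile, repeatedly subsample the west to four bears to see how much asymmetry remains with equal references.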